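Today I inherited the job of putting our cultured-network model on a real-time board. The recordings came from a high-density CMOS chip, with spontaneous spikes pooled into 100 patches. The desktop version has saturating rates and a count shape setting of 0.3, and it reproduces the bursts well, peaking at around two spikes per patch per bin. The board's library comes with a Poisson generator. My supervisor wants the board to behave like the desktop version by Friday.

I need to work out where the two generators disagree. The desktop's negative binomial has 1 + λ/r times the Poisson variance, for mean λ and shape r. That factor is close to one in quiet periods and nearly eight at our peak. So I should worry about how bursts stop, more than how they start. At saturation an unusually big count achieves little, but several zeros together can break the feedback. If I copy the parameters and lose those zeros, bursts will probably stay frequent and drag on.

Could I retrain under Poisson? That should fail differently, giving hardly any bursts, since the retrained couplings seem not to support sustained firing.

I will therefore keep the parameters and add a gamma generator. Each patch gets an independent g from Gamma(shape 0.3, scale 1/0.3) in every bin, and the board draws Poisson(gλ). That is exactly the desktop distribution.

The mechanism rests on thin evidence, so I will let the board run with and without g, and compare burst duration, size, spacing and patch recruitment order with the chip data.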